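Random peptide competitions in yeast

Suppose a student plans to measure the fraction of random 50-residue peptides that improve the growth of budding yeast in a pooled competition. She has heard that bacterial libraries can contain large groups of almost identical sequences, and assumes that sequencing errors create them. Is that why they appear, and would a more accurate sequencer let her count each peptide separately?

In E. coli libraries, near-identical relatives can survive read filters and recur across replicates, with one family holding about a fifth of retained sequences. Chance cannot explain them, but their source is unsettled. Recurrent sequencing or PCR errors, mutation during growth and nonrandom construction are all candidates, so better sequencing may not remove them. Relatives with similar fitness repeat evidence whatever their origin. How common large families are in yeast is unknown, but clustering is cheap. She should cluster by similarity, report sequence and family totals, and calculate her fraction and interval with each family counted once.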